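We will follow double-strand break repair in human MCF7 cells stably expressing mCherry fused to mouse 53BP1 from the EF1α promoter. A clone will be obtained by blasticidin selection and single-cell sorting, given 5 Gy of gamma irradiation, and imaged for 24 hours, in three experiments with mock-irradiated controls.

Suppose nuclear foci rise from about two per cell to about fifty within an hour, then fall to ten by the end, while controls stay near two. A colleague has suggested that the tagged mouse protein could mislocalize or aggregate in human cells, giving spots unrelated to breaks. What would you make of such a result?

Let's sketch what each explanation predicts. If the fusion aggregates because of its tag or expression level, we should see spots in the mock-irradiated cells too, probably stable or accumulating over time. Those cells are the same clone under the same imaging, and they stay near two, an ordinary background for endogenous 53BP1 bodies. To explain our curve, aggregation would have to create about 48 spots only after irradiation, within an hour, and then mostly reverse on the timescale of repair. That is very unlikely. The species difference gives us little reason to worry either, since the domains that recognize damaged chromatin, and the histone marks they bind, are well conserved between mouse and human.

We might also ask whether fifty is too few, given that 5 Gy makes roughly 150 to 200 breaks. Some are repaired early and neighbouring foci merge optically, so that shortfall is expected and only limits absolute break counting.

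We should read this as recruitment of 53BP1 to radiation-induced breaks, followed by resolution as repair proceeds. About eight of the 48 excess foci remain at 24 hours, consistent with a slowly repaired or persistent fraction. Co-staining for γH2AX would be a simple confirmation, but the result already argues strongly against aggregation.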